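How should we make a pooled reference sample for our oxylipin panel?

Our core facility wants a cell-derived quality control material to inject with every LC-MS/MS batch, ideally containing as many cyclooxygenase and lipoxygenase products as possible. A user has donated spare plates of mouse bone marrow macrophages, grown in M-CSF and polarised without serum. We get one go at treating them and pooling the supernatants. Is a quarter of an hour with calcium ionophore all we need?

Best answer: Ionophore may leave gaps in your panel, because it can activate these macrophages poorly. Expect a richer COX and 5-, 12- and 15-LOX mixture from ready-made, sterile-filtered Staphylococcus aureus-conditioned medium. Dilute it 1:100 in PBS containing 1 mM calcium chloride, leave it on the cells for 3 hours at 37 °C, and harvest into two volumes of ice-cold methanol.

Not everyone sees this benefit. Before pooling, check viability and compare an aliquot with a 1% uninoculated broth control, per unit protein, and with a cell-free stimulus blank.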